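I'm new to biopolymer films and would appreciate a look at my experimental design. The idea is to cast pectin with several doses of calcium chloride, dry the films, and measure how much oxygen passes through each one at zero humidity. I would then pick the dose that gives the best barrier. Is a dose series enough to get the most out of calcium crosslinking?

No, because the anion matters too, and a dose series never changes it. Mole for mole, calcium propionate and calcium acetate make tighter dry oxygen barriers than calcium chloride. That holds for one citrus pectin at 25 °C, by itself or mixed with carboxymethylcellulose and oleic acid. Not every lab gets the same result, so build a comparison into your design.

In that mixture, chloride leaves the casting solution near pH 3.5, the pKa of pectin, while the other two salts put it about a unit higher. One possible explanation is that more carboxyl groups are then ionized for calcium to bridge. Change the salt itself, since raising the pH of a chloride mix is an unproven substitute.

Start at 1.9 mmol of calcium per 3.0 g of pectin, as higher doses can crack the film. Prepare four or more independent films with propionate and as many with equimolar chloride, then compare oxygen permeance times thickness at your intended humidity. If they tie, look for defects, leaks or readings at the detection limit before keeping chloride. Adopt propionate if its advantage exceeds the variation among replicates.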